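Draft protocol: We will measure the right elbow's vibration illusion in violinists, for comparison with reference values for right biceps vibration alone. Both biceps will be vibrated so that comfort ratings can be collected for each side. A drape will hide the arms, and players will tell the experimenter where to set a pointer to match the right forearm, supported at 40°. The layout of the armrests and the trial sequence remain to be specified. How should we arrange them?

Comments: This procedure stimulates a pair of limbs, whereas its reference stimulates one. An unreported limb can still enter a judgement, probably because the brain uses the disparity between limbs that lie in line, and matched stimulation reduces it.

If the armrests are installed parallel, left biceps vibration will trim roughly 2–3° from the right arm's extension illusion, despite the pointer. Ordinary players could then seem a fifth less susceptible than the reference group, and musical training might get the credit. Turning the other arm outward largely removes this influence, although the sizes are only rough guides for musicians. Please add these steps.

1. Fix the left armrest about 90° outward, at the same elevation as the right.
2. Begin each trial with a three-second flexor contraction of both arms at 30–50% effort, at the test angle, and record a baseline judgement.
3. Vibrate at 70–80 Hz and about 1 mm for 30 seconds, checking that this matches the reference method, and take another judgement before stopping.
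4. Randomly interleave at least three right-only and three two-arm trials, resting until baselines recover.
5. Compare the two trial types, and use only the right-only values against the reference if they disagree.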